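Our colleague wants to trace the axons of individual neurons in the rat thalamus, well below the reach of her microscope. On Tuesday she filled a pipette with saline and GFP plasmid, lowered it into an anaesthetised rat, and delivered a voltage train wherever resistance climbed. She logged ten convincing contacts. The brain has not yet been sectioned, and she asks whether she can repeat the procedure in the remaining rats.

She should first switch to potassium gluconate internal solution. In mouse brain, saline can give convincing contacts yet label essentially nothing, so her log cannot show that delivery worked. She should stop advancing at an 8–10% resistance rise, release pressure without suction, and electroporate only contacts that spike, testing silent ones with single 2–5 ms pulses of 10–200 nA. The evidence for the solution is limited to mouse cortex, so she should examine Tuesday's brain and two or three prepared with internal solution before committing the other rats.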